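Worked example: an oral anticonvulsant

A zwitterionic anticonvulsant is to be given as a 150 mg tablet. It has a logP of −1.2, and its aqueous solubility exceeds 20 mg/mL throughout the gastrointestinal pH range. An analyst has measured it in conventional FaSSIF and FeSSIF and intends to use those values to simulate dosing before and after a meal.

The conventional measurements are sufficient. Their lack of fatty acids matters when a poorly soluble, lipophilic zwitterion relies on micelles to dissolve. Oleic acid may then halve fasted solubility, so lipid-supplemented media deserve their own fit to avoid understating the food effect.

This drug is hydrophilic, and its entire dose dissolves in under 8 mL of water. Micelle composition cannot limit the amount in solution. The analyst should enter the measured solubilities, treat micellar partitioning as negligible, and simulate both states as planned, paying attention to permeability and gastric emptying.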